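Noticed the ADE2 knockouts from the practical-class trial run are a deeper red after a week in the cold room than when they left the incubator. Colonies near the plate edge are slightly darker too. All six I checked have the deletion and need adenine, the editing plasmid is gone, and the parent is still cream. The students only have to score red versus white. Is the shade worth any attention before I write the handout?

No, the shade is normal, and your checks already show that the knockouts are sound. Cells lacking ADE2 accumulate an intermediate of adenine synthesis that turns into a red pigment, and the colour keeps developing in the cold. Edge colonies are probably darker because of small local differences in aeration, drying and nutrients.

For the handout, something like this would do: "Score any pink or red colony as red, and cream colonies as white. Shade varies with colony age and position on the plate." Add a rule for sectored colonies, which can appear on transformation plates when editing happens after the first division. Counting them as red and noting them separately works well.

You can use the deepening to your advantage. Grow the plates for about three days at 30°C, then give them a few days at 4°C before the class, so that pale pink colonies are easier to call. Stick with the medium from your trial, because extra adenine suppresses the colour and supplemented YPD can leave real knockouts looking white.

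Put out a reference plate with the parent and one confirmed knockout side by side, and have the students score against white paper. A photograph of your trial plates would make a good handout figure.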